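If a band disappears from a gel stained for hydrogenase activity, an enzymologist will tend to assume that the complex has fallen apart. Yet an intact complex can go unseen under dilute hydrogen while others stain, and then show up under pure hydrogen. It probably just requires more gas.

Now take embryonic neurons growing on stripes of a guidance protein. At the customary dose, one population avoids the stripes while another seems oblivious. With fivefold more protein, the second population accumulates on them. The lower dose probably produces too little signalling to stop those cells.

The mechanisms differ, but each time, success with one responder persuades us that the test is strong enough for all. Try that on a new problem.

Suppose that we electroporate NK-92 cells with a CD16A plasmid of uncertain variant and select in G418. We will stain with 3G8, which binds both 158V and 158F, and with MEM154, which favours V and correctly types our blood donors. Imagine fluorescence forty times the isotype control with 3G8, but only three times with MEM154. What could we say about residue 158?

The donor cells are the visible bands and the repelled neurons. Our transfectant may be the quiet responder, because such lines stain ten to a hundred times less for CD16 than primary NK cells. If you answered F, you may have turned a small amount of V into no V at all. Nor can we count on turning up the dose, since antibody binding is capped by the receptors available.

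We could say nothing yet about that residue. Those readings are entirely compatible with a V transfectant, probably because low density leaves MEM154 little to bind, and neither the 3G8 signal nor the donors exclude it. Sequence the line's cDNA across residues 48 and 158, alongside parental cells and a control without reverse transcriptase. Until then, report it as CD16A-positive by 3G8, with the variant unassigned.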